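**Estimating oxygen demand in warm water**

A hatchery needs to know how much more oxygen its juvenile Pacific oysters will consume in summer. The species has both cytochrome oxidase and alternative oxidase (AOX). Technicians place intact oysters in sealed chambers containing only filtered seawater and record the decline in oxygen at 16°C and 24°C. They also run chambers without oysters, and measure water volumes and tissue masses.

Compare the blank-corrected rates directly, multiplying each rate of oxygen decline by water volume and dividing by tissue mass.

Complications arise when inhibitors are used to divide respiration between pathways. Salicylhydroxamic acid (SHAM) or cyanide alone can stimulate unstressed animals with AOX, yet fail to do so under stress, so AOX is assessed from what SHAM removes under cyanide. Findings on this vary, and inhibitor users should check with a pilot.

These oysters received only seawater. Their rates measure total demand, which is exactly what the hatchery needs.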